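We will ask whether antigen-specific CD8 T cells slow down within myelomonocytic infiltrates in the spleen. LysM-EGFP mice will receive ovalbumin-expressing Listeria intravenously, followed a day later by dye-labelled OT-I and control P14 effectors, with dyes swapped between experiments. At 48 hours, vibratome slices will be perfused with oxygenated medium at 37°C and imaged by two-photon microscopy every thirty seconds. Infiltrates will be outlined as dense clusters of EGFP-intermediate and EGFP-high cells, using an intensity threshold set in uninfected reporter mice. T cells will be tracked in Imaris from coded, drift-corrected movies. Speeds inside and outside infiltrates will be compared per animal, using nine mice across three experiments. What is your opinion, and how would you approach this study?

The reporter determines what counts as an infiltrate, so its behaviour matters first. LysM-EGFP marks neutrophils brightly and monocytes and many macrophages less strongly. That would compromise a claim about one cell type, but including intermediate and high cells suits a question about myelomonocytic clusters. The insertion also disrupts lysozyme M, which could alter bacterial handling, although both T cell populations experience the same host. Resident myeloid cells are fluorescent too, but requiring dense clusters and using an uninfected reference limits their contribution.

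The tracking dyes could impair motility, sensitize cells to illumination or spill into the EGFP channel. Spillover would matter if arrested T cells helped create the outlines used to classify them. However, scattered transferred cells are unlikely to mimic dense myeloid clusters, and an effect peculiar to one dye would change sides when the labels are swapped.

Slicing damages the surface, removes blood flow and allows perfusion to wash out soluble chemokines. Absolute speeds may therefore differ from those in an intact spleen. Warm, oxygenated medium supports motility, two-photon imaging reaches beneath the cut, and P14 cells share any remaining disturbance. They also reveal slowing caused by crowding or local hypoxia. OT-I effectors could reduce the infection, but a day of exposure is unlikely to erase established foci. At a rough speed of ten micrometres per minute, cells move about five micrometres between frames, which permits tracking, while drift correction limits false movement in arrested cells.

None of these risks appears strong enough to require a change, and the study can go ahead as planned with reasonable confidence. Greater slowing inside infiltrates for OT-I than for P14, consistent across animals and dye assignments, would support antigen-dependent deceleration in these slices. Similar slowing in both would point to the local environment.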